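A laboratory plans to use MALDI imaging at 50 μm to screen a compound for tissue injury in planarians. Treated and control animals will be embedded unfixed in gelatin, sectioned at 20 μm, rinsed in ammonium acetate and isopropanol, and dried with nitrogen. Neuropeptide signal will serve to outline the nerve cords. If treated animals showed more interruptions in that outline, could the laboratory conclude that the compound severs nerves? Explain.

The outcome being scored is a break in a structure, and the preparation includes evaporation from a fragile solid, which can itself make breaks. Liquid surfaces within shrinking pores exert a pull, and the weaker the solid, the more readily it fails. A difference in strength can thus appear as a difference in prior damage.

Rinsed planarian sections crack under nitrogen, probably because of that pull. If the compound merely softens the surrounding tissue, treated sections could crack more, interrupting cords that were whole in life. The controls would not correct for this, since they would be stronger. Nerve injury would be overestimated, so the conclusion would not follow.

The laboratory should change to supercritical CO₂ drying. A desiccator also produces cracks that matter at 50 μm, whereas the supercritical route minimizes them and still allows neuropeptides to be detected where they belong. Sections from both groups should be carried wet from isopropanol into a critical point dryer and covered with more isopropanol. They need a slow liquid CO₂ fill, a 4 min purge, and 4 min above 1200 psi and 31 °C, followed by slow, warm venting. Photographs taken before rinsing and after drying should then be compared, and any interruption that coincides with a new crack left out of the score.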